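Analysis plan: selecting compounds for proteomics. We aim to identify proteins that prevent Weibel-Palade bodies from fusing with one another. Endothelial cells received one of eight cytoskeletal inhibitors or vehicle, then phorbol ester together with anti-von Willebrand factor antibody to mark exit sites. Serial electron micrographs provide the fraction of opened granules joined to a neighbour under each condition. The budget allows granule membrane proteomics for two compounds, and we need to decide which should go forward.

Selection will await a repeat crossing each compound and vehicle with and without antibody during stimulation, labelling external VWF after fixation. The existing ranking may reward cargo trapping. Actin disruption alone can leave granules open for minutes without increasing cumulative fusion, whereas adding antibody raises it severalfold, probably by stalling clathrin-mediated retrieval. Antibody in the vehicle arm does not cancel this interaction.

We will rank compounds by treated-minus-vehicle fraction without antibody, advancing only those with reproducible increases. Because these could still impair release or retrieval, both will be checked before proteomics.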